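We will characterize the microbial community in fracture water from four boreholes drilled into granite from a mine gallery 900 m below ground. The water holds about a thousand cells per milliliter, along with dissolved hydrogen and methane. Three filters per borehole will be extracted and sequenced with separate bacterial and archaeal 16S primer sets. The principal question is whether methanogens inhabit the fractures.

Any claim of residence will rest on controls sequenced with the archaeal primers. Methanogens can occur in extraction blanks, yet published contaminant lists derive largely from bacterial work and omit them. A list-based filter would leave such sequences in place, and our water chemistry would make them look convincing.

**Controls.** We will collect mine service water, drilling water and a field blank at each borehole. Every extraction batch will include a blank, and every PCR plate a no-template control. All will be amplified with both primer sets and sequenced whether or not a band appears, since a clean bacterial result cannot clear archaea.

**Comparison.** Before removing anything, we will tabulate the counts and prevalence of each exact methanogen variant in samples and controls. Overlap with laboratory blanks will suggest laboratory contamination. Overlap only with field or water controls will suggest introduction during sampling.

**Removal.** For each shared variant, we will check whether adjacent wells or co-sequenced samples are rich enough in it to have seeded the blank through aerosols or barcode errors. Reads assigned to listed genera at below roughly 97% identity will be inspected as potentially misclassified residents. We will report the fraction removed, f, because remaining proportions rise by 1/(1 − f). No abundance cutoff will be used, as no safe one is established.

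**Confirmation.** We will run SourceTracker with controls as sources, without assuming that its unknown fraction is indigenous. Key variants will be sought in independent extractions.

**Reporting.** Variants recurring in samples and absent from suitable controls will be reported as probable residents, and those comparably represented in controls as possible contaminants. Should a batch lose its controls, we will sequence reagents from the same lots as a partial remedy and state that its methanogens, although consistent with the chemistry, are of unresolved origin.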